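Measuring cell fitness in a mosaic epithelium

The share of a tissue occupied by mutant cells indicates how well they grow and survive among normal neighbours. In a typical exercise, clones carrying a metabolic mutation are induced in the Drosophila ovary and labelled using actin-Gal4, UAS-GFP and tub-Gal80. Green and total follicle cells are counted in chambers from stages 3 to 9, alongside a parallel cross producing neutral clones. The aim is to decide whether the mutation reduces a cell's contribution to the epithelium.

Most people begin by dividing green cells by total cells and calling that the mutant share. From stage 6, however, cells that retain Gal80 can also express GFP, probably because the driver outstrips its repressor. These cells pad the count and can make unfit clones seem nearly normal. The effect is known from a single laboratory and has not been quantified, so the procedure includes measuring it.

1. Assign stages before counting, and base the comparison on chambers before stage 6. This is the most important step.

2. Prepare matched flies lacking FLP, keeping temperature, staining and imaging the same. Record their green fraction, L, at every stage.

3. From the experimental green fraction G at that stage, estimate the true share as m = (G − L)/(1 − L). The proportion of green cells wrongly included is f = 1 − m/G. If L were 0.2 and G were 0.4, clones would occupy only a quarter of the tissue. The estimate is rough, as it assumes that all clone cells are green and that other cells leak equally in both groups.

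4. For firm conclusions about older chambers, mark clones by loss of ubiquitin-driven nuclear GFP, which does not depend on Gal4.

5. Part these ovarioles gently with needles, and pipette only fixed tissue, through 1000 µl tips. Damage produces healthy-looking patches that lack GFP and some antibody signals, and care reduces it without abolishing it.

6. Seek twin spots away from polar and stalk cells. Question patches with residual GFP or dimmed neighbouring nurse cells, and omit those with condensed DNA and diffuse nuclear signals. These signs may miss some damage, so also inspect identically treated ovaries unable to form clones.

7. Compare the two marking systems stage by stage. A deficit seen only with the independent marker suggests that leakage concealed it.

The stage 6 boundary has not been established for other drivers or tissues.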